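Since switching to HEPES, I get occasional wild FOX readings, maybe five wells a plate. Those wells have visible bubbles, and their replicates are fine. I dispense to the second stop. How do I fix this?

Switch to reverse pipetting. Going to the second stop blows air into the well, and the bubbles distort the light path. With good replicates in the same buffer, HEPES itself is unlikely to be the problem.

- Press to the second stop before drawing up, dispense only to the first, and discard what remains in the tip. Go slowly, with the tip against the well wall.
- Mix on a plate shaker at a moderate speed. If you must mix by pipette, use about half the well volume, keep the tip submerged and stay at the first stop.
- Inspect the plate just before reading. Pop any bubbles with a clean, dry pipette tip, or spin for a minute at about 500 × g. Avoid metal needles, which can add iron to the acidic reagent.

To confirm, read a plate, clear the bubbles and reread straight away. The wild wells should fall into line. An extra reading at 750 nm is a handy flag, since bubbles show up there while the FOX complex barely absorbs.

If bubbles keep appearing, let cold buffer reach room temperature before use, as it releases gas on warming, and check whether the new recipe contains more detergent. For existing plates, exclude wells where you noted bubbles, record why, and use the remaining replicates.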